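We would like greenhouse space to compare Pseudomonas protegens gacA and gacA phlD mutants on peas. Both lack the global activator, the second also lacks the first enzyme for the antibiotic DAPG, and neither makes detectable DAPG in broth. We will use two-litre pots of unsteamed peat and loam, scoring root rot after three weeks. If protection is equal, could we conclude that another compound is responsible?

Your design disables one input and then reads a distant endpoint. Wherever a second input can make up the loss, such an endpoint understates what is being tested. Pharmacologists meet this with drugs that destroy a protein by recruiting either of two enzymes. A version unable to recruit one can work just as well, probably because more accumulates in cells and uses the other.

In your strains, PhlD makes phloroglucinol and PhlABC turns it into DAPG. Losing gacA leaves enough of that second activity to process phloroglucinol added to cultures. Roots or microbes in your mix may supply it too, although production in soil is inferred and the source is unknown. You could end up crediting another compound with DAPG's work.

Equal protection would show only that phlD is dispensable. To learn about DAPG, book space for an in-frame gacA phlA mutant and its complemented derivative, and compare root colonisation. Meanwhile, grow the three mutants on agar with and without 50 µg/mL phloroglucinol, including solvent and phloroglucinol-only controls, and measure inhibition and DAPG. If only the phlA deletion weakens protection and prevents rescue by feeding, DAPG made from external precursor is probably contributing.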